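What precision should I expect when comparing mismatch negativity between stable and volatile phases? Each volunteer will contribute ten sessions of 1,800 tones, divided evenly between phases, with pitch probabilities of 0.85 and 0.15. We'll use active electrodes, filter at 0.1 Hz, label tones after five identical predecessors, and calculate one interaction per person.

You're estimating a small change in an effect from a restricted subset of trials. That becomes troublesome when the subset is so small that noise in its four averages swamps the change. With one lightly filtered session, a five-tone rule leaves about 60 trials per cell and can miss a real interaction, which is the reason for preferring two there.

Your ten sessions, however, supply about 600 per cell before rejection. Expect each person's measurement error to be roughly a third of the single-session value, although true differences between people will still contribute to the group interval. Recordings this long can afford the strict criterion, so go ahead with five identical predecessors as planned.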